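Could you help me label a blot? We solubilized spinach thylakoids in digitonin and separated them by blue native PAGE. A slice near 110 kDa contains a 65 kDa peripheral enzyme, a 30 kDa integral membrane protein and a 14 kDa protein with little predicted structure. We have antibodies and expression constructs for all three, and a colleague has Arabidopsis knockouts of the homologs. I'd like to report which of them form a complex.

Most people would start by adding 65, 30 and 14 and calling it a trimer. However, if your smallest protein is disordered, it could push that trimer far above 110 kDa and also reach your slice as a self-oligomer. Your membrane protein could get there alone too, carrying detergent and lipid. You need to measure where each candidate runs, so put most of your effort into steps 2 and 3.

1. Write down the free proteins, their self-oligomers, the three pairs and the trimer.
2. Purify each protein and load serial dilutions on native and SDS gels. Several native rungs that become one SDS band suggest self-association.
3. Assemble whichever complexes will form, confirm their contents, keep them cold and run them next to the thylakoid sample. For anything containing the membrane protein, match the extract's digitonin concentration and lipid, or spike the standard into the extract. A small membrane protein's apparent mass can roughly double with its surroundings, and commercial markers won't reveal that.
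4. Probe full lanes with all three antibodies, and compare any ladder with the purified one. Set aside candidates that migrate elsewhere, but judge the membrane species only after matching or spiking.
5. Confirm that Arabidopsis has an equivalent band, then examine knockout and complemented plants. A signal that stays put without its supposed partner probably isn't that complex. Measure transgene expression, since excess protein may oligomerize.
6. Co-immunoprecipitate from the same plants. Binding should appear and disappear with the band you propose.

Show proteins touching only where position and binding agree. Put the others alongside, and mark inferences, including anything carried over from Arabidopsis. Even a perfect match could conceal another partner. Experience with these effects is mixed across labs, and yours may run close to their masses, so let your own standards decide.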